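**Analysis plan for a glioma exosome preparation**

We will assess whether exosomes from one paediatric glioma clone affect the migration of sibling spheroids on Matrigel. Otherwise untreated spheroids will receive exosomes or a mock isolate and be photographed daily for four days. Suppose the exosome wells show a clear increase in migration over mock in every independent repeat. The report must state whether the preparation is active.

Simple addition can mislead when recipients that make their own exosomes show no response. In diffuse midline glioma spheroids, sibling exosomes that appear inert in this way still partly restore migration slowed by the release inhibitor GW4869. A null result would thus call for suppression and add-back before any declaration of inactivity.

Here, untreated spheroids respond clearly and repeatably. Addition has already detected the activity, and inhibitor groups are unnecessary.

We will divide each spheroid's migrated area by its starting area and average those values by condition within each independent repeat. The main estimate will be the exosome-minus-mock difference on day four, with a confidence interval calculated across repeats. Wells from the same repeat will not be counted as independent experiments. Daily curves will show how the difference develops, and the mock comparison will account for material contributed by the medium and isolation procedure.

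We will retain the two-group design and report that the preparation increases migration in untreated recipient spheroids under these culture conditions.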